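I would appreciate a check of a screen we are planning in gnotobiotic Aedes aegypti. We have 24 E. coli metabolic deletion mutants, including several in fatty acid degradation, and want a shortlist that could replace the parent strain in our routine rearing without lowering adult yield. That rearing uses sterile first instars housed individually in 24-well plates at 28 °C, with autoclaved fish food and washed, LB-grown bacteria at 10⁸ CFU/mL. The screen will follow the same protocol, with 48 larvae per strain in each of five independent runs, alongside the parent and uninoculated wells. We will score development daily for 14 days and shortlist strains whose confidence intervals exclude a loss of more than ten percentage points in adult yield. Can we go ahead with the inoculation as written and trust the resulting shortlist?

Let's picture a mutant matching the parent in adult yield and ask whether that could mislead us.

One worry is that the fish food supplies whatever the mutant cannot make, or that LB-grown cells bring reserves that hide the defect. A dense inoculum might likewise conceal poor growth in the well, and a fatty acid degradation mutant may hardly need that pathway with other carbon sources available. These would matter if we were asking which bacterial genes the larvae require. But we want a replacement for routine rearing, which uses the same food, dose and preparation. Any such compensation will be there in routine use too, so it counts as success.

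Could larvae be developing without help from the strain we added? Sterile larvae on autoclaved fish food under ordinary rearing conditions should stall, so the uninoculated wells will reveal failed sterilization or widespread contamination. A stray contaminated well is unlikely to carry a poor strain through five independent runs. Individual housing also prevents deaths from freeing food for survivors, and daily scoring will show whether an acceptable yield comes with slower development.

Could noise put a poor strain on the list? Our rule requires excluding a ten-point loss, so imprecision mostly keeps strains off it. We have 48 × 5 = 240 larvae per strain. If yields are around 90%, the standard error of a difference is the square root of 2 × 0.9 × 0.1/240, about 2.7 points, giving a 95% interval of roughly 2 × 2.7 = 5.4 points either way. That fits within our margin. Variation between runs, which the intervals should reflect, or lower yields would widen it and might cost us a good candidate. With 24 comparisons, a borderline strain could slip through, but a badly performing one is very unlikely to, which is reasonable for a shortlist.

So yes, we can go ahead with the inoculation as written. I expect many of the mutants to match the parent, and I am confident that the shortlist will be a sound guide to replacements under this rearing protocol.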